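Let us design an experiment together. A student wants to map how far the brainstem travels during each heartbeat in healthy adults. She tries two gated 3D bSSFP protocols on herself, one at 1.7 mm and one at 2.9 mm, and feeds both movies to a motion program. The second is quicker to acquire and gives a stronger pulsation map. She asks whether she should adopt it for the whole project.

She should choose 1.7 mm and keep it for everyone. With phase-based optical flow, a stronger map from voxels wider than around 1.8 mm should make you suspect bias.

You might object that a big voxel averages moving tissue with its neighbours. But what it averages is signal, and the program deduces motion afterwards. It extracts local phase from the brightness pattern and, roughly speaking, computes displacement as Δφ/∇φ, the change between frames over the spatial slope. Where a voxel holds both brainstem and cerebrospinal fluid, varying brightness may pass for travel. That mechanism has not been tested, and the inflation has no established size.

Have her pad all volumes to one matrix, begin with a Gaussian window of σ = 6 mm, widen it until the field settles, and freeze the settings. Remember that this consistency alone will not make coarse scans comparable.

If she still wants the faster protocol, she must repeat both scans and see whether they agree as closely as the repeats do. She should also check amplitudes against DENSE or time-integrated phase-contrast velocities.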